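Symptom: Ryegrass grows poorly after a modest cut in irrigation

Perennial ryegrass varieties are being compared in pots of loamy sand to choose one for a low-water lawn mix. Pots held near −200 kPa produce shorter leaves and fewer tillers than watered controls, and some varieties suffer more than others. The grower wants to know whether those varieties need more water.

Probe wet and dry pots with a 2 mm, 30° cone penetrometer before blaming water supply. Drying this far can take even loose loamy sand from about 0.3 to 1 MPa, and 0.75 MPa stunts well-watered wheat. The varieties may therefore differ mainly in tolerance of hard soil.

The evidence comes from young wheat, so check ryegrass directly. Grow each variety in sand columns kept moist with nutrient solution, under either 17 kg on a 14 cm disc or a foam dummy. Loaded-to-control leaf length ratios that match the dry-to-wet ratios support hardening as the cause.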